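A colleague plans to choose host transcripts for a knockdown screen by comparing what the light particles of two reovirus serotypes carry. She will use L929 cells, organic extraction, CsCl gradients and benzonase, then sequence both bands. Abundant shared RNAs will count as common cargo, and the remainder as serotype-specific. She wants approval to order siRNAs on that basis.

The shared list is especially vulnerable. Host RNA reaches this part of the gradient and survives digestion even without infection, so agreement between serotypes could reflect their common purification.

She should process matching numbers of uninfected cells alongside and collect a fraction at each band's position. Each serotype then gets tested against its own mock, keeping well-detected genes enriched eightfold or more with adjusted p < 0.01. This may sacrifice indiscriminately packaged RNAs, an acceptable loss for her screen. Hold the siRNA order until she can compare those two enriched lists.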